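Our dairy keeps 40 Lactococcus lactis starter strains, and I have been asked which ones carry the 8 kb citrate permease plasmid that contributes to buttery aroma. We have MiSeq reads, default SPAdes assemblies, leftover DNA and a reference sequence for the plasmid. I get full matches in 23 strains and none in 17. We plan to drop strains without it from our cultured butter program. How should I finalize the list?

A list drawn up today could throw out strains that have the plasmid. SPAdes can remove a whole plasmid during assembly, leaving nothing in the contigs or final graph, even though it was sequenced well enough to reconstruct. Your 23 successes do not vouch for the other 17. In E. coli, expect something like one plasmid in twenty to disappear this way. That figure may not transfer to Lactococcus, so let your own reads decide for all 17.

1. Trim the reads and map them to a file holding both the citrate plasmid and that strain's contigs. Reads from sequence they share will then be flagged as ambiguous.
2. Calculate breadth as covered plasmid positions divided by plasmid length. Calculate relative depth as the plasmid's median depth divided by the chromosome's.
3. Establish thresholds with confirmed carriers and strains known to lack the plasmid. In carriers, leave out contigs that simply duplicate the reference plasmid, so they do not split its reads.
4. Keep any strain with nearly full breadth and carrier-like depth. Lactococcal plasmids often share insertion sequences, so coverage of those alone is insufficient. Very shallow coverage may mean contamination or carriage by a small part of the culture.
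5. Reassemble with plasmidSPAdes and search again, particularly where mapping was positive. Another assembler or different k-mer sizes may help. A miss proves little, because plasmidSPAdes overlooks plasmids whose depth resembles the chromosome's.
6. Run plasmid-specific PCR on the leftover DNA for anything still unclear.

Until then, label the 17 "not detected in the assembly" and say that at least 23 of 40 are carriers. Afterward, well-sequenced strains with no plasmid-specific coverage become "not detected in the reads". That describes the library, and the freezer stock could still hold a plasmid lost during growth, extraction or library preparation.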